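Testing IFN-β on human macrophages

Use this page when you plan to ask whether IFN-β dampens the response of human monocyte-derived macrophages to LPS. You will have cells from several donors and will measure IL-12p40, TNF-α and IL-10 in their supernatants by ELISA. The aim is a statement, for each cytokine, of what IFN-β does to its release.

A rise in IL-10 does not fix the direction of IL-12p40. In C57BL/6 bone marrow-derived macrophages infected with M. tuberculosis H37Rv, IFN-β lowers p40 when given at infection and raises it when given 8 or 12 h earlier, while IL-10 rises in both cases. This reversal is not established for human cells or LPS, so check for it.

1. Add 2 ng/ml human IFN-β to separate wells 12 h before LPS or together with it. A single schedule cannot reveal a reversal.
2. Pair each schedule with LPS-stimulated vehicle wells and match all medium handling, so that handling cannot mimic an effect.
3. Stimulate all wells together and measure the three cytokines 24 h later, keeping LPS exposure equal.
4. Calculate treated-to-vehicle ratios for each donor, so that you can judge differences against replicate scatter.
5. If nothing responds, confirm that the IFN-β is active at this dose, since dead stock would look the same.

The comparison tells you whether timing matters, without explaining why. Where both schedules shift a cytokine similarly, write one conclusion. Where they differ beyond scatter, write two and test intermediate times.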